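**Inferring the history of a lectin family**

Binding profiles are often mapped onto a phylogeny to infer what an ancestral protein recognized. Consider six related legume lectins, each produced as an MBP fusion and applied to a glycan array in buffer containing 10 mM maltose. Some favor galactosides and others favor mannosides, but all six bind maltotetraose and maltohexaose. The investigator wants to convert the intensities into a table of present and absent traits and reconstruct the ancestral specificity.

A shared tag can masquerade as an inherited trait. MBP can remain on printed maltodextrins despite a seemingly saturating dose of maltose, because it prefers those chains and probably gains avidity on the surface. The reconstruction would then invent a starch-binding ancestor.

The profiles should first be measured again with maltotriose, whose affinity for MBP is about sixfold higher. Each fusion is preincubated for 15 minutes with 10 mM maltotriose, which stays present through binding and antibody detection. All washes contain 1 mM maltotriose, with 0.01% Tween-20 in the first two and none in the third.

Because this recipe rests on little evidence, it is verified with MBP alone at equal molarity and with identical detection. Maltodextrin spots should be bright without competitor and blank with it. A trait is scored as present only when every replicate is positive and the blocked tag is negative.

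Blank α-glucan spots are scored as unknown, since maltotriose may also inhibit a lectin. Those entries can be filled only with proteins lacking MBP.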